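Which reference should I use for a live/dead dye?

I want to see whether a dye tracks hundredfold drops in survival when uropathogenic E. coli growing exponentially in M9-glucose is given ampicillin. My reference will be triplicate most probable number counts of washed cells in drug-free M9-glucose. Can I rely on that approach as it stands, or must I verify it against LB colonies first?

Yes, you can rely on it for changes that large. It is the default count here and needs no endorsement from plates. In at least one such strain it matches imaged regrowth, whereas LB gives about fiftyfold fewer survivors.

Run your three series at 50 µL into 450 µL, prevent drying, and allow roughly 28 doublings plus several hours of lag before scoring. The error is around fivefold, too coarse for twofold differences but comfortably below yours. Go ahead and compare the dye with your liquid counts.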